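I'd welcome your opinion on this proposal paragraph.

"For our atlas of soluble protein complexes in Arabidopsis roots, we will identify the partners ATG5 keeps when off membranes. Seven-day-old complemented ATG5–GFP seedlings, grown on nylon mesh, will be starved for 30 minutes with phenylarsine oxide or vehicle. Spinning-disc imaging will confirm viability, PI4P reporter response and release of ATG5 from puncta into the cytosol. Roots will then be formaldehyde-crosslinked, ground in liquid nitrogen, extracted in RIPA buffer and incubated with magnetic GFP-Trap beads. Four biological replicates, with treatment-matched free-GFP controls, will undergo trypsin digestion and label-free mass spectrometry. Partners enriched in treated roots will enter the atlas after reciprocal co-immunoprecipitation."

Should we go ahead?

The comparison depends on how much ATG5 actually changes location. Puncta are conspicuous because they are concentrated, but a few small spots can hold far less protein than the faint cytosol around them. But is that faint signal necessarily soluble protein? A punctum is visible only when enough molecules cluster to outshine the background. ATG5 scattered over many membranes too small to resolve would look diffuse as well. Depleting PI4P could detach ATG5, but it could also stop autophagic membranes from growing while ATG5 stays bound. Either way, the roots could be viable, the reporter would respond and the puncta would vanish.

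Nothing downstream separates these possibilities. RIPA dissolves membranes, so the beads would collect both pools, with crosslinking preserving membrane neighbours. If the drug stalls ATG5 on membranes, the partners enriched by treatment could be precisely the membrane-bound ones. They would pass the free-GFP control and reciprocal co-immunoprecipitation because the associations are real, and would then enter a soluble atlas under the wrong label.

The proposal needs two changes before going ahead. First, homogenise identically treated and vehicle roots without detergent, clear debris, spin at about 137,000 × g for 20 minutes, and blot ATG5 in total, supernatant and pellet beside membrane and soluble markers. Claim release only if ATG5 leaves the pellet while its total holds steady. Second, purify from the membrane-free supernatant, judging partners against matched free GFP, so that their solubility does not depend on the drug having released anything.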